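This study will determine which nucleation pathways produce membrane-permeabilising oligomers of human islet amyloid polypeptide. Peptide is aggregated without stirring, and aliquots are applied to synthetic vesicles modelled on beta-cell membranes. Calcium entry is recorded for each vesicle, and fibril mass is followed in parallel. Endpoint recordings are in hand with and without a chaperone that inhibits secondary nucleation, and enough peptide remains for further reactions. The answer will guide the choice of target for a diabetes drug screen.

Activity removed by the chaperone will not be assigned to secondary nucleation on that basis, even provisionally. A chaperone can neutralise primary oligomers after they form while only partly reducing the true secondary product. Blocking fibril surfaces should leave primary production intact, so any loss beyond the kinetic prediction, especially complete loss, will be treated as possible neutralisation.

1. We will sample from early lag phase to plateau at several monomer concentrations, comparing inhibited and uninhibited reactions at their own half-times.

2. Because pooling hides different origins, we will separate populations by ions per event, n. If two appear, normalised reference histograms A and B will come from times when each dominates. Fitting H(n,t) = a(t)A(n) + b(t)B(n) will give their counts, a and b. We will inspect residuals and confirm that the shapes survive dilution until 10–20% of vesicles respond.

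3. Each population's abundance O will be fitted globally across concentrations to dO/dt = k₁m^p + k₂m^q·M − k₃O. The terms describe primary formation, secondary formation and loss, with reaction orders p and q. Fibril curves will constrain free monomer m and fibril mass M. A substantial early rise that a secondary-dominated model underpredicts will suggest primary formation.

4. We will bypass primary nucleation with about 2% fibril seeds and confirm that the lag largely disappears. Secondary products should then dominate, and primary products should be scarce.

5. We will repeat the reaction with a chemically unrelated secondary-nucleation inhibitor, which should selectively reduce secondary products.

6. We will add the chaperone to preformed aggregates containing both populations and count each. Suppression here will indicate action after formation.

A pathway will be assigned only when the tests agree, and will otherwise be reported as unresolved. These expectations come from recombinant Aβ42 and need testing for this peptide. Lost activity will not establish binding or disassembly, and inactive oligomers and minor routes may go undetected.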